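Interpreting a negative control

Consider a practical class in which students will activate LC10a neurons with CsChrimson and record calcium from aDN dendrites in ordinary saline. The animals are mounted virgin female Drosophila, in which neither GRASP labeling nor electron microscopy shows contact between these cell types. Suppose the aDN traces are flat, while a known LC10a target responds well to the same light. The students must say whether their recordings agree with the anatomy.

The natural first move is to confirm that stimulation worked, compare fluorescence before and during the light, and report no evoked response. Here that is the right course.

A flat trace needs more investigation when anatomy supports an excitatory connection. In males, LC10a does contact the aDN dendrites, and inhibition hides the response. It appears when those dendrites are imaged in 150-300 µM picrotoxin and 50 µM CGP54626 after a 15-minute incubation. A class using males would miss a functional pathway by stopping at saline.

These animals, however, are females, and both anatomical methods show that the contact is missing. Female aDNs give no evoked response to LC10a even with the blockers present. Adding them would lengthen the practical and could introduce spontaneous activity for students to mistake for a signal.

The students should align the traces to light onset, average within each fly, and display the responding target beside the aDNs. They should conclude that the recordings agree with the absence of an LC10a-to-aDN connection in females.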